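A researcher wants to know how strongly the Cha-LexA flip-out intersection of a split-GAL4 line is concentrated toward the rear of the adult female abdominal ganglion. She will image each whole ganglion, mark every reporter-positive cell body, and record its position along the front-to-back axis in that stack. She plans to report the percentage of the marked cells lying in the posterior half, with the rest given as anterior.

Start from what makes a ratio a share: every object in the numerator must also belong to the denominator. Subtraction gives a real remainder under the same condition.

That condition is not guaranteed when an intersection is counted with a stop-cassette reporter and its parent with a direct reporter in other animals. The two procedures produce two lists of cells, and nothing forces one to lie within the other. Indeed, the transmitter intersections of a female abdominal line can add to nearly twice its parent count. Counts obtained that way should be reported separately.

Here the data arise differently. One label in one specimen produces one list, and position then sorts that list. The calculation follows directly.

1. Fix the boundary at the midpoint of the ganglion's long axis. Assign each cell by the centre of its cell body, with a rule chosen beforehand for centres on the line.
2. Let N be the number of marked cells in a ganglion, and let P be the number of those behind the boundary.
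3. Each of the P cells was taken from the N cells, so P lies between zero and N. The posterior percentage is therefore 100 × P / N.
4. Every marked cell falls on exactly one side, so the anterior count is N − P. She can point to each of those cells in the stack.
5. Repeat for each female. N may differ among animals, but every ratio uses its own specimen's total, so containment always holds.
6. Average the percentages across females and calculate their spread.

The parent count appears nowhere in these steps, and the result describes the Cha intersection itself. She should go ahead and report the posterior percentage and anterior remainder, with the spread and number of females.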